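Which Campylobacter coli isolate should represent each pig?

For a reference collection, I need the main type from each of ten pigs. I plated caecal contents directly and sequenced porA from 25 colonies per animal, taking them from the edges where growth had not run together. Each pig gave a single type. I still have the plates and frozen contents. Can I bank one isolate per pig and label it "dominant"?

Best answer: Bank them, but hold off on that label. With chicken caeca, identical picks can all belong to a minority type while other abundant types grow on the same plate. Spreading growth may be responsible, though that is unproven. I cannot say how strongly this applies to pigs, and more picks would share any bias, so check directly.

Scrape each whole plate, including the merged growth, and extract its DNA. Bead-beat the frozen contents for a second extract, and try a tenfold dilution against inhibitors. Using primers that cover C. coli, amplify the porA short variable region in triplicate with a proofreading enzyme. Sequence deeply, with blanks and ideally a defined mixture to reveal PCR bias.

Resolve exact variants, permitting different lengths, and filter out chimeras, stop-codon sequences and anything with ten or fewer total reads. Check for a rarefaction plateau and match depths.

The contents indicate which type leads, and the scrape shows which types grew. If your isolate matches the clear leader in the contents, label it as belonging to the dominant porA type. Otherwise, record only that it was detected.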